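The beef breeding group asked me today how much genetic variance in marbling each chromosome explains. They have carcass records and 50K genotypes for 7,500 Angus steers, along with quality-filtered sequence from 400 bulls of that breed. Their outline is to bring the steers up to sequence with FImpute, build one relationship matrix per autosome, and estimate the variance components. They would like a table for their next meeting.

That table needs usable genotypes from all 29 autosomes. If I feed in everything, one small block with excess sequence variants and hardly any chip markers could cost me a whole chromosome. If the job survives, the same block could fill its relationship matrix with many poorly inferred genotypes.

My first task is therefore a density table giving variants and chip markers per 1-Mb bin, each relative to its chromosome's median. I will mark bins short of markers, particularly the variant-heavy ones. This takes judgment, as no cutoff is established and some odd bins will be harmless.

Should a chromosome fail, its worst marked block comes out of the bull file, steer file and map. I will then renumber and resubmit.

Next I will mask and hold out the bulls in five folds, and average the correlation between real and imputed genotypes within bins, since chromosome means would bury local errors. I will fit the variance model with and without bins below roughly 0.7 to see whether they matter, and footnote any removed intervals as unassessed.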